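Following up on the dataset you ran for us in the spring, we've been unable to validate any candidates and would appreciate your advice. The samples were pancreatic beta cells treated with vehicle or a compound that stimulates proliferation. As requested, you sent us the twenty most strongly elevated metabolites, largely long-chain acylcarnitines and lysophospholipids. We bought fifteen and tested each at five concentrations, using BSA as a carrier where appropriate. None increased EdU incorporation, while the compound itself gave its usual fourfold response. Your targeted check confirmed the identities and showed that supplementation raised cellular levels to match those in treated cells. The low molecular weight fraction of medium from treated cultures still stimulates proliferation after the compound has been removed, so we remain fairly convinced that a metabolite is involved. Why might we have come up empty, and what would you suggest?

My best bet is that we ranked the wrong pool. Your activity is in the medium, and a secreted signal can even fall in cells. The elevated lipids may simply accompany proliferation.

1. Exclude compound carryover by LC-MS and by processing cell-free, compound-containing medium identically.
2. Revisit the decreases too. Many will reflect consumption or reduced synthesis, so look for a rise in raw medium data, integrating without an intensity threshold because dilution hides exported metabolites.
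3. Before buying more, profile cells and medium alongside a related compound that reaches the target without stimulating proliferation. Test changes unique to yours first, whatever their size or direction.
4. Fractionate active and vehicle medium by reversed phase, keeping the flow-through, and assay EdU. Test recombined fractions too, since activity may require several components.
5. Profile active fractions against inactive neighbors, including unknowns and modest changes, then test candidates at their measured concentrations.
6. Check protease sensitivity and organic extraction alongside, since small peptides also pass size filters.

If activity won't purify, check whether treated cells deplete an inhibitor from the medium, and add back whatever falls. Bank one large active batch first.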